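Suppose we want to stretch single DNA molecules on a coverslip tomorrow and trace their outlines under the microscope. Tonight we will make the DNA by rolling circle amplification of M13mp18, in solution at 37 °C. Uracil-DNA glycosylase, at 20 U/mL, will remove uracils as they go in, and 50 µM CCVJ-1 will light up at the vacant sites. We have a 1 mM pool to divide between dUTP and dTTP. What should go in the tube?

You may be tempted to load up on dUTP, and a peek after an hour would encourage you. Higher fractions really are brighter for the first 100 minutes or so. But we are leaving this tube until morning, and over long incubations the ranking turns around: fractions under 2% give the brighter reaction. That describes the whole tube, so we must still inspect individual molecules for length and brightness. Tonight, then, we accept a dim start and pipette 10 µM dUTP with 990 µM dTTP.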